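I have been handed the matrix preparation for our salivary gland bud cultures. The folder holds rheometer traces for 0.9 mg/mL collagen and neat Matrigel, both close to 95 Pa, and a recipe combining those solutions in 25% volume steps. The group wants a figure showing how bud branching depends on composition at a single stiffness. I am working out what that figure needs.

These traces come from two networks, each at full strength. Combining the solutions thins both, and collagen loses fibril connections faster than Matrigel can compensate. I therefore expect stiffness to survive at 25% Matrigel and sink beneath both endpoints at 50–75%, perhaps by half. That pattern is not widely tested, so I will measure G′ for every ratio in triplicate with one lot. Branching in any softened gel will count as confounded. I can then keep final collagen constant using a concentrated stock and repeat the rheometry.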